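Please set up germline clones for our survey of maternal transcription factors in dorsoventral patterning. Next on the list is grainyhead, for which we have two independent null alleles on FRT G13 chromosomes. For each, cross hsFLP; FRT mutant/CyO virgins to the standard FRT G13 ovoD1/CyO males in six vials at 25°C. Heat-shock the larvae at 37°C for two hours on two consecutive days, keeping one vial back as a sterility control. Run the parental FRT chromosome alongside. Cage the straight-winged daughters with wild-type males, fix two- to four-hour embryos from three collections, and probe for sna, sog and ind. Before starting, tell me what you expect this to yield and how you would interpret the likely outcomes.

Grainyhead lies on 2R, distal to FRT G13, so recombination should give homozygous germ cells, and every daughter inherits hsFLP. Leaky ovoD1 sterility would show in the unshocked vial, while the second allele and parental chromosome cover background effects. Wild-type fathers could mask a phenotype through early zygotic expression, but that only limits a negative result to the maternal contribution, which is what we are surveying.

Before any of that matters, though, the straight-winged daughters have to be alive. Grainyhead nulls are recessive lethal, so these females depend entirely on the copy on the ovoD1 chromosome. That chromosome carries transgene DNA inserted on the same arm and is kept heterozygous through males, so a disrupted gene could go unnoticed indefinitely. If it is defective for grainyhead, both alleles would give only Curly adults while the parental cross looked perfect. I can't establish that from the genotype, but I take the risk seriously because nothing here shows that these chromosomes complement, and using two alleles offers no protection.

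If the daughters survive and lay, I tentatively expect largely normal sna and sog, with any effect more likely in the narrow, threshold-sensitive ind stripe. A change shared by both alleles and absent from the control would support a maternal role. Normal patterns would mean maternal product is dispensable given a paternal copy. Healthy but eggless females, alongside fertile controls, would suggest a requirement in oogenesis.

I'll start the unshocked vial for each allele and the parental chromosome first, and count straight-winged against Curly adults, expecting about one to two. If that class appears, I'll run the full design. If it is missing for both alleles only, I'll read that as noncomplementation, which says nothing about maternal function, and make the clones over FRT G13 ubi-GFP, selecting embryos that lack maternal GFP.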